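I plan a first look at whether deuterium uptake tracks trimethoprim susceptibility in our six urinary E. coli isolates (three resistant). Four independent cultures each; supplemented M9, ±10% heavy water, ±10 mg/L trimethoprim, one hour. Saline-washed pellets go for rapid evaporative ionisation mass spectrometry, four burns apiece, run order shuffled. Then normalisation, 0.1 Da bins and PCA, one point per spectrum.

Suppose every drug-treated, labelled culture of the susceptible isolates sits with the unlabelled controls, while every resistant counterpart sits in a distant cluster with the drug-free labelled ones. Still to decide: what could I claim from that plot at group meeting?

The instrument responds mainly to phospholipid ions, and deuterium built into new lipid moves intensity into heavier bins. PCA would also respond to strain differences, drug-induced lipid changes or weak spectra from smaller pellets. Those would struggle to give your pattern, though. The same susceptible isolates join the labelled cluster without drug, and the unlabelled controls stay together whatever their resistance. If uptake were unrelated to susceptibility, treated cultures of both groups should move alike. A look at the loadings and raw spectra for shifted isotope envelopes will confirm what the axis represents.

Plotting four burns per culture does make the evidence look more plentiful than it is, and would invalidate a test that counted them as independent. But equal replication gives no culture extra weight, and PCA does not know your group labels. Burn variation would have to be as large as the gap between clusters and happen to follow susceptibility across all 24 treated, labelled cultures, despite shuffled run order. That is not credible. Averaging the burns should give a tidier version of the same picture.

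You can claim that, in these six isolates, deuterium labelling after one hour in 10 mg/L trimethoprim tracked susceptibility in all four independent cultures of each: resistant isolates kept labelling, while susceptible ones resembled unlabelled controls. Show the plot marked by isolate, alongside a representative isotope envelope. Present it as a clear proof of principle in three resistant and three susceptible isolates, with diagnostic accuracy and performance near the breakpoint left for a larger panel.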